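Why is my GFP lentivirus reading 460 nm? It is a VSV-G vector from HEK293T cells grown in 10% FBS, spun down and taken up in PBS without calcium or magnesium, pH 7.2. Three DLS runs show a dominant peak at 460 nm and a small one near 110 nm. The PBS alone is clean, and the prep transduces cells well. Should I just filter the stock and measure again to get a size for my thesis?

Keep the stock unfiltered, because that peak is probably your vector. VSV-G particles self-aggregate to about 400-500 nm in neutral PBS once purification removes the serum proteins that disperse them. A 0.2 µm filter could cost you about half your p24. Good transduction does not exclude clusters, since they can remain active.

Instead, prepare undiluted, tenfold and hundredfold diluted aliquots, each with and without 10% FBS, below pH 7.4. Treat a mock harvest identically, and fix the attenuation and measurement position. For each, calculate R as the aggregate peak's intensity divided by the free-virus peak's intensity. Clusters should survive dilution in PBS, while R should fall as serum per virion rises.

FBS contributes its own peak near 60 nm, so verify dispersal by checking that a spare serum-treated aliquot keeps its signal after filtration. Removal of the original large peak by anti-VSV-G antibody and magnetic beads would support its viral identity.

The expected sizes rest on one laboratory's work, so report your own values together with the buffer and serum content.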